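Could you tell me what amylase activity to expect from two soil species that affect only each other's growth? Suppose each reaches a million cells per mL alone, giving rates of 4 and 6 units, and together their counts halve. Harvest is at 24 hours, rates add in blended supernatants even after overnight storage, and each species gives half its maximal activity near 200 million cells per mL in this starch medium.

Most people would ask whether one species' secretions destroy the other's enzyme, but your stored blends answer that. The less obvious step is predicting output at a changed density. If a population is already making as much as it ever will, losing cells costs it little. Scaling amylase by cell count then predicts too little, and an ordinary mixture looks stimulated.

That requires densities approaching or exceeding the half-maximal point. Yours are at least two hundred times lower, both alone and together, where activity is essentially proportional to cell number.

You can therefore multiply each species' per-cell activity by its coculture count as usual. Half of 4 units is 2, and half of 6 is 3, so expect about 5 units.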